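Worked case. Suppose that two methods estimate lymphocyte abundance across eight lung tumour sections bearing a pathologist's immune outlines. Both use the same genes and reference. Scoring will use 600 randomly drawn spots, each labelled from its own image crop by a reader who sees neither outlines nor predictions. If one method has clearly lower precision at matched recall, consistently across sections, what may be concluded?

Apparent false positives call for care when the reference comes from a person marking regions of interest. Whatever that person passes over becomes negative without being judged. A whole infiltrate can be left outside the outlines in this way, and the method that detects it then appears the less precise.

This reversal depends on labels being assigned by default, so trace where the negatives come from. Each of the 600 spots is examined individually, and no other spot enters the score. A sampled spot within an unoutlined infiltrate is judged on its own appearance, just like one within an outline.

The ordinary reading therefore holds. The method makes more false calls at that recall, as judged by histological grading. Report the difference with an interval that accounts for grouping by section, and prefer the other method on this measure.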